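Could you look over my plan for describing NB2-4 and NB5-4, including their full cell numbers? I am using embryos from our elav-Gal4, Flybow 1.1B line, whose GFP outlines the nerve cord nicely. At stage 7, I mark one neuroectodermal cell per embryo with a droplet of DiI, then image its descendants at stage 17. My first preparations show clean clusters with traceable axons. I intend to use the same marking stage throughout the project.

The question with these two late-delaminating neuroblasts is when the label enters the lineage. If clones come from heat-induced Flybow recombination, the switch appears to happen after delamination, often after one division. Early treatment then yields few late lineages, and a separate stage 11 cohort is needed.

Your clones are defined by DiI, however. The dye is in the precursor's membrane from the moment you apply it, and passes to the neuroblast and its progeny, including the first-born cells, whenever delamination occurs. The GFP only provides landmarks. Staying with stage 7 is right.

1. Aim at the region of neuroectoderm that produces your target, and accept that you will also hit precursors of neighboring lineages and epidermis.
2. Confirm immediately that only one cell took up dye, and discard double labels.
3. Let the embryos develop, keeping illumination low.
4. Image the whole depth of each clone and assign it by position and axon pattern.
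5. Count healthy, clearly labeled clones as complete lineages, reporting thoracic and abdominal examples separately.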